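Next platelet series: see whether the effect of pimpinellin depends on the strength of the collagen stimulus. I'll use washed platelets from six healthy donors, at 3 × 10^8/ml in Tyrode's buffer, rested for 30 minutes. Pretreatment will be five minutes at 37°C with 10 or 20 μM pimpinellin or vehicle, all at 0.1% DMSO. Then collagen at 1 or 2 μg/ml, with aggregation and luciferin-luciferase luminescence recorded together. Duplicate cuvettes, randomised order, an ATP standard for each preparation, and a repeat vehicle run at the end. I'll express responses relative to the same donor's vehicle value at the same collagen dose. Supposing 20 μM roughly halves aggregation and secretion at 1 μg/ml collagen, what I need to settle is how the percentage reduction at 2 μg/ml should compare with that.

Let's sketch response against collagen concentration. Collagen activates GPVI, the platelets release ADP and make thromboxane, and those signals recruit more platelets. At 1 μg/ml we are usually on the steep part of the curve, where the response depends heavily on that amplification and a modest loss of signalling has a large effect. At 2 μg/ml there is more drive, and vehicle aggregation approaches its ceiling. If pimpinellin shifts the curve rightward, the treated platelets gain more from the extra collagen than the controls do.

Could we instead get the same percentage reduction at both doses? That would require pimpinellin to cap the response regardless of stimulus, or both doses to lie well below the plateau. Halving secretion as well as aggregation fits dampened activation, and healthy washed platelets usually respond strongly to 2 μg/ml of standard fibrillar collagen. Potency varies between preparations, but our raw vehicle traces will show where we are on the curve.

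We should also consider whether pimpinellin dims the luciferase signal. It would need to suppress light output by about half to explain the secretion result, and that would leave the matching fall in aggregation unexplained. Interference is therefore unlikely to be the main effect, and adding the ATP standard with and without drug would settle it. Rundown is already covered by the randomised order and final vehicle run.

So we should expect a smaller percentage reduction at 2 μg/ml. As a rough estimate, the 50% inhibition of aggregation might fall to 10–30%, with little effect remaining at 10 μM. Secretion should also be less inhibited, though probably more so than aggregation because it saturates later. Comparing the two reductions within each donor will test this. That pattern would show that stronger collagen stimulation overcomes the inhibition, without implying competition at the collagen receptor.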